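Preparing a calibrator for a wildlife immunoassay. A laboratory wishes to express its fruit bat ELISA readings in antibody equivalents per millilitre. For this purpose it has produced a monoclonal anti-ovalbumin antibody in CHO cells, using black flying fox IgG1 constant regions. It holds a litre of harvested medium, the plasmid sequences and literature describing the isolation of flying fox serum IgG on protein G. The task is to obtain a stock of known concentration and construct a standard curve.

A recombinant antibody consists of a single subclass, and its resin binding need not match that of the mixture found in serum. Copying the serum procedure would needlessly exclude protein A, which does purify black flying fox IgG1. Nor is protein G automatically safer for a calibrator, since it usually requires more acidic elution.

Confirm the subclass from the plasmid and begin with protein A. An untested subclass would first need its CH2–CH3 contact residues compared with those of human IgG1. Wash the loaded column in 25 mM Tris, 25 mM NaCl, pH 7.4, and release the antibody with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise without delay and transfer into PBS. Recovery on the two resins is not known to be equal, so examine the unbound fraction for heavy chain. Substantial intact antibody there, at a load below capacity, calls for protein G.

Once size exclusion shows a peak matching human IgG1, determine concentration from absorbance at 280 nm and prepare serial dilutions. Develop the curve with a secondary verified against this construct, as anti-bat reagents vary.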